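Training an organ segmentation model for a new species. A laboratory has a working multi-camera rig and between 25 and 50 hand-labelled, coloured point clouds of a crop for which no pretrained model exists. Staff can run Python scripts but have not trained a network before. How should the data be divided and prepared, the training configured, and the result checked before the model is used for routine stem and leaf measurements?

Train an established network such as PointNet++, and judge it against manual measurements on unseen plants. Between 25 and 50 clouds is often enough for a useful first model.

- Divide the data roughly 70:15:15 into training, validation and test sets, keeping each plant's scans together and covering all growth stages. With nearer 25 clouds, five-fold cross-validation gives a steadier estimate.

- Remove pots and background, standardise units and orientation, and label petioles consistently. Compute normals before any jitter, and input them alongside colour. Downsample only so far that several points still span a stem.

- Augment the training data with rotation about the vertical axis, a fresh point subsample every batch, scaling of 0.9 to 1.1, brightness changes and coordinate jitter. Try unclipped jitter with sigma at 0, 2, 4, 8 and 12% of plant height. Noise that visibly ruins the organs can work best, probably by preventing memorisation of positions. The benefit isn't assured, so choose on validation stem IoU.

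- Start with Adam at a learning rate of 0.001, batches of eight, 8,192 points per sample and cross-entropy plus Dice loss, since stem points are scarce. Split large plants into overlapping blocks. Train for about 200 epochs and keep the best validation checkpoint.

- Evaluate on the test set once, reporting stem and leaf IoU separately, because overall accuracy hides missed stems. Then compare derived traits with manual measurements on about 20 new plants, against a tolerance chosen beforehand.

Before the full run, check that the network can memorise two clouds without augmentation, as failure usually means a data or configuration error. If final accuracy falls short, correct its predictions on new examples of the difficult plants and retrain.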